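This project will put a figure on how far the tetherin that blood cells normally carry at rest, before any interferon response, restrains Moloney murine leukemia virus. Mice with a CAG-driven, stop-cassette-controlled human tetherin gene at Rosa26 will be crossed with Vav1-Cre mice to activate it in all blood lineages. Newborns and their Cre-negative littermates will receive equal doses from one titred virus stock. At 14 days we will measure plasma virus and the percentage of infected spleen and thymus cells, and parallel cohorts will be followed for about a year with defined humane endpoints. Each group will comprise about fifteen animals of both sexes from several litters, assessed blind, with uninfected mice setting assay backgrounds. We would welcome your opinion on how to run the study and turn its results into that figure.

I'll start by counting what each group carries. The Cre-negative pups have their normal resting mouse tetherin. The Cre-positive pups have that same amount plus human tetherin. The quantity of interest is present on both sides, so the comparison never reveals what the virus would do without it.

Could I extrapolate backwards from the added protein? CAG is a strong promoter, and my rough guess is that it would give ten or more times the resting level on many blood cells, including cells that normally display very little. Whether it exceeds the interferon-induced level hardly matters, because the target here is the resting level. Restriction need not be linear in dose: sparse tetherin may miss most budding particles, while abundant tetherin traps nearly all. The protein also comes from another species. A hundredfold fall in virus could therefore accompany either negligible or appreciable restriction by the native protein.

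Timing complicates this further. At roughly one or two days per cycle, 14 days allows around seven to fourteen rounds. A 20% reduction per round could compound to about tenfold, or disappear from view once the available target cells are infected. A year of disease follow-up would not separate these possibilities.

As designed, I would get the effect of adding human tetherin, and no calculation would turn it into the requested figure. I would instead compare Bst2 knockout pups with wild-type littermates, or use a floxed Bst2 allele with Vav1-Cre for a blood-specific answer. I would include the same comparison on an Ifnar1-deficient background to exclude type I interferon induction, checking that resting tetherin is preserved, since tonic signalling can contribute to it. Sampling at about days 4, 7, 10 and 14 would let me report the knockout-to-control ratio of plasma virus before the plateau, with its confidence interval and the difference in growth rate.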